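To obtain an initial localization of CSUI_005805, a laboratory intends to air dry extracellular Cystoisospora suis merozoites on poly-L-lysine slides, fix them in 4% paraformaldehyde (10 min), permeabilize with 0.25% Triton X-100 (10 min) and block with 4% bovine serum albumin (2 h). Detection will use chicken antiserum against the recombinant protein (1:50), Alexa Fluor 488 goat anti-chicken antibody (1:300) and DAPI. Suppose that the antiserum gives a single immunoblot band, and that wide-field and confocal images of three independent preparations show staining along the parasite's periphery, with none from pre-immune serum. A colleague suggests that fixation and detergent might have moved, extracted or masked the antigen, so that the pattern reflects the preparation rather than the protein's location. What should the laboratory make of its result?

Suppose your peripheral localization later proved wrong. The single band supports antibody specificity and the pre-immune serum excludes general chicken serum background, but neither reports what happened to the antigen on the slide. Repeating the preparation would also repeat any artefact, so your colleague has identified a step those controls cannot see.

For that to overturn the result, drying or detergent would have to move an internal protein to the edge, or remove or mask most of an internal pool while sparing the periphery. Air drying can flatten cells and damage membranes, but you crosslink before adding Triton, and ten minutes at 0.25% is a mild, conventional treatment. Partial loss would more likely weaken the signal than create a consistent outline. Poor antibody penetration is also unlikely in such a thin, dried and permeabilized cell, and a polyclonal serum is less vulnerable than a monoclonal to the masking of one epitope. A minor internal pool could be missed, but nothing here suggests wholesale redistribution.

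The more relevant limit is what peripheral means. The plasma membrane and inner membrane complex lie only tens of nanometres apart, well below confocal resolution, and permeabilization gives antibodies access to both.

You can reasonably report that CSUI_005805 localizes to the periphery of fixed extracellular merozoites, consistent with an association with the pellicle. That is a sound initial localization, and the fixation concern is no reason to withhold it. If you later want to claim surface exposure, stain live, intact merozoites without drying or detergent.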